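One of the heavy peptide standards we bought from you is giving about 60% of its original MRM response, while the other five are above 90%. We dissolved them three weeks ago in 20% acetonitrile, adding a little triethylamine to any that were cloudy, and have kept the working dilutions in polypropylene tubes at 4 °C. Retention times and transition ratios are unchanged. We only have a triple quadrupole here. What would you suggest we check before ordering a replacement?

The likeliest cause is adsorption to the tube, especially if this peptide is hydrophobic or was one of the cloudy ones. Chemical change is also possible, because modified forms can fall outside your transitions while the remainder looks normal.

1. Make a fresh dilution from the stock in a low-binding tube and run it beside the old one, comparing both with a stable standard. If the response recovers, you need no replacement.
2. Empty the old tube, rinse it with a little 50% acetonitrile containing 0.1% formic acid, then dilute and inject the rinse. Substantial signal supports adsorption.
3. If the fresh dilution is also low, spin the stock to check for precipitate, then sonicate and retest. A little DMSO can help unless the peptide contains methionine or cysteine.
4. Run a Q1 scan or shifted transitions for oxidation (+16), deamidation (+1, best seen as a neighbouring LC peak) and, if it received triethylamine, an N-terminal acetaldehyde adduct (+26 on the precursor and b ions, with y ions unchanged). Even fresh triethylamine can carry acetaldehyde, though a small addition may not explain a loss this large. Divide shifts by charge. Also consider disulfide dimers with free cysteine, or loss of 17 with N-terminal glutamine.

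If the stock has degraded, replace it, and send us the lot number and chromatograms so we can advise on solvent. Store concentrated single-use aliquots at minus 20 °C or below, and make working dilutions fresh, ideally in a carrier digest.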